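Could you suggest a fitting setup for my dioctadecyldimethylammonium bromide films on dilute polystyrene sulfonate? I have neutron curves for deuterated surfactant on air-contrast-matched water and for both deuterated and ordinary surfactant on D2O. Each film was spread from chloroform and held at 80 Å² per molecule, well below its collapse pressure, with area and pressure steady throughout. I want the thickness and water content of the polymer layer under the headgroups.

Fit all three curves together with one set of structural parameters.

Separate volume fractions become worth testing when a film carries extended structures, such as polymer-wrapped bilayer patches, because their coverage can change with isotopic composition. Your surfactant is insoluble, and every film stayed stable below collapse with room for all its molecules in one layer. You have a simple monolayer with bound polymer, so untying the contrasts would only weaken the constraints.

Use three layers for chains, hydrated headgroups and polymer. Calculate each scattering length density as Σφᵢρᵢ, the sum of component volume fractions multiplied by their scattering length densities, using the appropriate isotopic values for each curve. Share thicknesses, volume fractions and roughnesses, and require equal molar amounts of the double-chain unit and the headgroup.

Check that the fitted surfactant excess matches both your spread amount, about 2.1 μmol/m², and the air-contrast-matched data at Q = 0.01–0.03 Å⁻¹. Then inspect the residuals and report one polymer thickness and one water fraction, with uncertainties.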